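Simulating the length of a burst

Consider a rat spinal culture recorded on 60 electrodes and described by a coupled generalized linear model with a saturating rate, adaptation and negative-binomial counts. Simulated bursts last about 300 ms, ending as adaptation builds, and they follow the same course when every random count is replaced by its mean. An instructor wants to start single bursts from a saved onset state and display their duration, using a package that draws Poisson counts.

Overdispersed counts carry most of their extra noise at high rates, since their variance is λ + λ²/r for mean λ and shape r. This matters when excitation holds a model in a saturated state that adaptation cannot end unaided. Chance runs of empty bins then seem to provide the exit. Poisson counts contain fewer such runs, so the same parameters can yield prolonged bursts.

The question is therefore what ends a burst in this particular model. Replacing counts by their means removes all sampling noise, yet the bursts still stop on time. Adaptation is sufficient, and there is no lingering state for zeros to interrupt.

The ordinary transfer is appropriate. Copy the biases, coupling filters, nonlinearity and adaptation parameters, keep the bin width, and load the onset state. In each bin, calculate λ, draw a Poisson count and feed it back into the filters and adaptation variables. Neither added noise nor refitting is needed for this display. As with any transfer, run a batch of bursts and confirm that their durations center near the original value.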